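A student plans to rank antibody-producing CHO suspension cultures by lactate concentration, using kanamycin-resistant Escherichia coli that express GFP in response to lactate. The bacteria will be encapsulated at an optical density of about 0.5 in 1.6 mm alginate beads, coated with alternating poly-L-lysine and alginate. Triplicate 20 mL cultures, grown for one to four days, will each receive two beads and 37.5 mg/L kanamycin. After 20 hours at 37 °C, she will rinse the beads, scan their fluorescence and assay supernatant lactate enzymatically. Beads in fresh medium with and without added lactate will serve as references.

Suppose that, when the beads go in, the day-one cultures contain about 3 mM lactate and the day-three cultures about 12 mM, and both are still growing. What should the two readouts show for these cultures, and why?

Because the sensor is alive, it could in principle alter the cultures it measures. However, two 1.6 mm beads total only about 4 µL in 20 mL and initially hold roughly two million bacteria. Even after considerable growth, their biomass is small beside that of the CHO cells, and erasing a 9 mM gap would mean consuming about 180 µmol of lactate. That would take substantial escape and outgrowth, which kanamycin would not stop, but which the coating is there to prevent.

The reporter also responds to its surroundings. Glucose can dampen lactate induction, while exhausted medium can limit GFP synthesis. The older cultures are still growing, so starvation is unlikely, and their lower glucose would tend to reinforce the ranking.

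She should therefore see brighter beads and higher enzymatic lactate in the day-three cultures. Both sets will probably finish above their starting 3 and 12 mM, by roughly a few millimolar, because the CHO cells keep producing lactate. The enzyme assay gives the endpoint concentration, whereas GFP accumulates over the 20 hours. Both sets of beads should exceed the lactate-free reference, but their fluorescence will probably differ by less than fourfold, since induction flattens at higher concentrations.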